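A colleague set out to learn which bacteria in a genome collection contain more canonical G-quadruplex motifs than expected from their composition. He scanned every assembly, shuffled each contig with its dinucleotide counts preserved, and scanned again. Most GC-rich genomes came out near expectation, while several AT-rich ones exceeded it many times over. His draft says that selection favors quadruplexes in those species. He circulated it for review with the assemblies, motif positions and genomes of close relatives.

The claim depends on the distance over which bases were shuffled. Motif frequency climbs steeply with guanine content, and low-GC genomes often hold their motifs in G-rich patches spanning a kilobase or more. Mixing a whole contig flattens these patches and sets the expectation too low. Preserving longer words does not by itself fix that. Most of his positive calls could disappear, even the largest.

He should keep his shuffle as a baseline, but rest any enrichment claim on a local one. To build it, he should shuffle non-overlapping 1-kb windows separately, preserving dinucleotides, and reconnect them in order before scanning. That width is not a proven optimum, so he should also try 200 bp, remembering that small windows can absorb real signal through the motif's own guanines.

Each null needs about 1,000 randomizations, scanned on both strands exactly like the real genome. If k of N reach or exceed the observed count, p = (k + 1)/(N + 1). He should report raw counts with log2((observed + 0.5)/(null mean + 0.5)), which is steadier than a plain ratio when expectations are tiny.

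Next, he should mask the motifs and measure the density of runs of three or more guanines in 200-bp bins out to 1 kb from them. Flanks above the genome average indicate that the baseline is inadequate. He should also see whether the excess persists when each recurring motif sequence counts only once.

An excess lost under local shuffling is shared with its surroundings, which does not rule out function. One that remains still does not demonstrate selection. For that, he must align orthologous regions from the relatives and ask whether guanine runs inside motifs stay intact more often than other guanine runs in those regions. None of these analyses shows that the motifs fold in cells.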